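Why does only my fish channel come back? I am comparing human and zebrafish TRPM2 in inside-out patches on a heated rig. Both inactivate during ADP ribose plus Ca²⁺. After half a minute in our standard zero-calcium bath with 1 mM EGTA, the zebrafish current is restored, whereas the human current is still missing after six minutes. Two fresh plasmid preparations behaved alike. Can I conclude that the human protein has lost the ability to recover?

The detail that stands out is your "zero-calcium" bath, which really contains about 1 nM free Ca²⁺. That is low enough for zebrafish channels, but inactivated human channels appear to hang on to Ca²⁺ even there.

A ligand that promotes a state must bind that state more tightly, so the micromolar affinity for activation is the wrong guide. Recovery goes roughly as k₀/(1 + [Ca²⁺]/K), with k₀ the rate without Ca²⁺ and K the apparent dissociation constant of the inactivated channel. A tiny K makes a reversible process look permanent.

The main fix is a wash with low picomolar Ca²⁺. Mix 10 mM CDTA, 140 mM Na-gluconate and 10 mM PIPES, and titrate to pH 7.1 with NaOH. Add no Mg²⁺, because it occupies the chelator, and no ADP ribose, because it holds channels in the Ca²⁺-bound inactivated state. If you consider another chelator, multiply its apparent Kd by total contaminating Ca²⁺ and divide by its unbound concentration to estimate free Ca²⁺. Nobody can promise that levels between low picomolar and 1 nM will work.

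Put 1 mM EGTA in your pipette. All bath solutions should contain 10 µM dioctanoyl-PIP₂ to sustain PIP₂ and 200 µM AMP to suppress TRPM4-like currents.

Drive inactivation with 32 µM ADP ribose and about 110 µM free Ca²⁺. Then explore washes from ten seconds to several minutes, using fast exchange and just a few 1–2 s test pulses, because rescued channels inactivate again very quickly. Plot normalized peaks against accumulated wash time, leaving out the pulses, and fit both a time constant and a plateau.

Finally, run EGTA followed by an equally long CDTA wash on a single patch, keeping zebrafish as your positive control. A response only after CDTA points to trapping.

Expect a partial return, as the human evidence is only qualitative. The picomolar figure comes from 25 °C constants, CDTA could also pull out structural metals, and living cells never approach such low Ca²⁺.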